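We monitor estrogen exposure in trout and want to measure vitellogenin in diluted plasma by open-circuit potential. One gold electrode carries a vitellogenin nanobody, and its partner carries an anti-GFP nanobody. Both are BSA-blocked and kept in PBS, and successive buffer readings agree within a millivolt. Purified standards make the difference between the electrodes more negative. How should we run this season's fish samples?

Before using any fish samples, find out whether the anti-GFP electrode stays still after meeting protein. Despite BSA blocking, its potential can rise after contact with proteins that rinse off, which buffer readings cannot reveal. Subtracting that rise would enlarge your negative signal and overstate vitellogenin.

Unless it already passes that challenge, proceed as follows.

1. Keep all electrodes, sensing and control, overnight at 4 °C in 10 nM lysozyme in 1× PBS to suppress the shift.
2. Rinse with 1× PBS and incubate in blank sample buffer for 15 minutes at room temperature.
3. Rinse and take the baseline in 0.001× PBS.
4. Apply samples for 15 minutes at physiological ionic strength, then rinse and read as before.

Test spare treated and untreated controls with your full standard range and vitellogenin-free plasma. Treated controls should remain within blank scatter while sensing electrodes still respond to vitellogenin. This recipe has been tested narrowly, and positively charged lysozyme may associate with acidic regions of your analyte. If it interferes, screen other dilute protein blockers.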